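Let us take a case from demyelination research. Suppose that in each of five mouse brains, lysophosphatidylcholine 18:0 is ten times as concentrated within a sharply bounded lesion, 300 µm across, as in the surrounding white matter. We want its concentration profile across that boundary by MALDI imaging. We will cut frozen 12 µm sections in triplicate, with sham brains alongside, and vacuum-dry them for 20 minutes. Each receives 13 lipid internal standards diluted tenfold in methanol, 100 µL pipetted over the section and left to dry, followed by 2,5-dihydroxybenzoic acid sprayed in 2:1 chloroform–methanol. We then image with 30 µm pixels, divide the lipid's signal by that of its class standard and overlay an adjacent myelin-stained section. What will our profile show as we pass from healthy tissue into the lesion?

The step I keep returning to is pipetting the standards. A section of roughly 60 mm², 12 µm thick, occupies about 0.7 µL, so 100 µL of methanol is over a hundred times its volume. Lysophosphatidylcholine dissolves readily in methanol and will leave such thin tissue within seconds, while the pool takes minutes to dry. Diffusion alone would carry it a few hundred micrometres, and spreading and evaporative flow will carry it millimetres. Preserving the boundary requires movement below about 30 µm.

Could normalisation rescue this? The standard corrects for local ion suppression, but cannot return lipid to its origin. The matrix spray might add blur too, though fine, rapidly drying droplets would contribute comparatively little.

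I expect a largely flat or irregular profile, perhaps with a weak, broad hump, instead of a sharp tenfold step. The lesion covers only about 0.1% of the section, so its excess will mostly vanish into the background, with deposits at the drying edge. The adjacent myelin stain will still show a crisp lesion, misleadingly suggesting little lipid accumulation there. I would apply the standards with an automated sprayer in light, nearly dry passes, and check edge sharpness against a matrix-only section.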